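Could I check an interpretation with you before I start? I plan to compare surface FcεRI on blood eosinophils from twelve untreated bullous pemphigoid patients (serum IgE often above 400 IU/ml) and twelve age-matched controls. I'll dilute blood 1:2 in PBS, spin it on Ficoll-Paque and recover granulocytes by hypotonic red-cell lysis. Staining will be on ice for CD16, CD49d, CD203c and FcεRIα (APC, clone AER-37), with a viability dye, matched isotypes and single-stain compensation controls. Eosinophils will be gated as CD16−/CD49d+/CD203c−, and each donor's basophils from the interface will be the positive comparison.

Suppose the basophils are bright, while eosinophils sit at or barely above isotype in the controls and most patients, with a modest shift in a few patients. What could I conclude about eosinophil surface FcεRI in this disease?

You could conclude that surface FcεRI on circulating eosinophils is low or undetectable in most of your untreated patients, as in controls, with modest expression in a few.

My first thought, with serum IgE that high, is whether the receptors could be present but hidden by bound IgE. Many will be occupied, and IgE dissociates too slowly for washing to clear it. But masking would require an antibody that competes with IgE, and AER-37, also called CRA-1, binds the alpha chain outside the IgE-binding site. It sees both occupied and free receptors. Your basophils support that, since they come from the same blood, carry heavily IgE-loaded receptors and still stain brightly. So occupancy doesn't explain the dim eosinophils, and you don't need to strip the IgE.

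What about the few positive patients? Your CD203c gate excludes stray basophils, and the isotypes and viability dye account for background, so I would read those shifts as real, low-level expression. I'd report each donor's median fluorescence above isotype and plot it against serum IgE, since IgE stabilizes the receptor at the surface. Twelve patients will give only a rough idea of how common that subset is.

I'd word the conclusion for blood eosinophils, since those in lesional skin may differ. In the circulation, your result would indicate modest expression in a minority of patients, with no large general increase in the disease.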